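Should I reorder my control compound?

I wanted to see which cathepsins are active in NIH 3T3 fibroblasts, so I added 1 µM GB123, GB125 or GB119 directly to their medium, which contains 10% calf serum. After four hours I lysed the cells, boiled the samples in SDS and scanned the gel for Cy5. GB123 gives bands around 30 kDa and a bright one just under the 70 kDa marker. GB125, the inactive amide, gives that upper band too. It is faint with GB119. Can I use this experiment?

Best answer: Very likely, and this pattern gives you no reason to reorder. The upper band fits serum albumin, at about 66 kDa. Both non-quenched compounds can label albumin without any warhead reaction, and the signal persists through SDS-PAGE for reasons that aren't established. Surviving a denaturing gel therefore doesn't prove that the warhead reacted. GB119 gives only a weak band, apparently because albumin doesn't release its quencher.

You still need an inhibitor control. Repeat each probe after one hour with 50 µM JPM-OEt or 0.1% DMSO, and include a vehicle-only lane. The inhibitor should remove most of the signal at 24–35 kDa and leave the upper band. Count a band as cathepsin activity only if it is suppressed by inhibitor and absent with GB125. Measure those bands individually, since lane totals include albumin.

The evidence for this assignment is limited, so try running probe incubated with complete medium and no cells. If you switch to GB119 for a cleaner gel, remember that it may miss cathepsin B.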